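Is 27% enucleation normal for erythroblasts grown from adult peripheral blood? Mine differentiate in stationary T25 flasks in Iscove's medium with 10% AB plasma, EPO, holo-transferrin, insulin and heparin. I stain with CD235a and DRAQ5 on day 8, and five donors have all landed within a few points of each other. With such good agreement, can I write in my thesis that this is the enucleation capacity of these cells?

Your donors all shared one medium, so their agreement could simply reflect a shared constraint. Iscove's has nutrient and salt levels unlike those of blood, and it can hold back maturation despite the plasma you add. In human plasma-like medium (HPLM), it is reasonable to expect over half the cells to be enucleated by day 8, with higher total counts too.

This advice rests on limited evidence, so check it with three or more of your donors. Run each in both media, keeping seeding density and additives identical. EPO at 3 U/mL, holo-transferrin at 500 µg/mL and 2% human serum are enough for HPLM. The serum mainly provides cholesterol, and using it lets you drop insulin and heparin. Change the medium on days 3 and 6. Two days later, multiply viable cells by the CD235a-positive, DRAQ5-negative fraction and divide by the number plated.

If you cannot run that, write "27% on day 8 in supplemented Iscove's medium" and name the base as a probable limitation. Avoid calling it a ceiling even for Iscove's, since longer protocols can go higher.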